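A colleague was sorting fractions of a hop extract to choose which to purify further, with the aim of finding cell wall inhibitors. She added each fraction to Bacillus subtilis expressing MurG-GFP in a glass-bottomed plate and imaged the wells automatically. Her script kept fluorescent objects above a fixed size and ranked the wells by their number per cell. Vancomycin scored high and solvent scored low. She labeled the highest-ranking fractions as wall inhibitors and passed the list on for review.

This ranking could just as easily select depolarizing fractions. Valinomycin gathers fluid membrane domains, and MurG with them, into exactly the objects the script counts. The size filter then discards the distinguishing evidence.

She should record small foci and cytosolic intensity too, adding valinomycin in high potassium, its medium control and nisin. Small foci should persist with valinomycin, disappear with vancomycin and yield to cytosolic signal with nisin. She must verify these qualitative patterns in her plates, then test shortlisted fractions for depolarization and arrested MreB movement before labeling them.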